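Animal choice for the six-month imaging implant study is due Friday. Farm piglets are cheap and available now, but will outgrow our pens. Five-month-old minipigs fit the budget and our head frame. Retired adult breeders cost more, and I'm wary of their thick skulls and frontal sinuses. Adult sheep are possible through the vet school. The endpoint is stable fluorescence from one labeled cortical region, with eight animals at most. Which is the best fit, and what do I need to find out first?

I'd choose adult hornless sheep, provided the target lies behind the frontal sinus and the vet school can house them for six months. Their skulls have essentially finished growing, which matters most for keeping a window over one labeled region. Five-month-old minipigs will keep growing, with thickening bone and expanding sinuses that can shift or undermine the implant, and farm piglets are worse.

Before Friday, I need a CT or cadaver head from both the sheep and the breeders, to check bone thickness, sinus extent and whether the objective can reach focus through the chamber. I also need to confirm head frame fit, total housing costs, Q fever screening, support for repeated ruminant anesthesia, and evidence that our vector expresses in sheep cortex.

Retired breeders are the better choice if they're minipigs, the scans show a workable route, and the study depends on pig-validated tools. Fewer adults would be a reasonable trade for stability. The young minipigs are my fallback, with a generous window and vessel maps to track drift. Their skull remodeling can bury the lateral cortex under bone within one to three months, so I'd place the window with the target in its medial half, clear of the sagittal sinus. The shift is uncertain and may vary with breed and location, so I'd track the target's distance from the rim.

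Whichever I choose, I'll implant two first and check expression and clarity at six to eight weeks before committing the other six. Dural regrowth can cloud an adult's window too, so I'll use a clear artificial dura and a chamber that opens for cleaning, plus a fluorescent standard at every session.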